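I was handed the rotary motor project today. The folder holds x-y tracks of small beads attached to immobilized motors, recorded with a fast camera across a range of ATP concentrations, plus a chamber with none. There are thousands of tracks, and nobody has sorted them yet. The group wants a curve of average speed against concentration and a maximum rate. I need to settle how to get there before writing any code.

Normally I would keep the neat circles and count turns, but that can throw away most rotors and leave slower ones, depressing Vmax behind a convincing fit. Counting turns in fuzzy tracks fails too, since spurious center crossings drop revolutions. So I need the two-sided power spectrum of x + iy for both sorting and speed. With F as forward power and R as reverse, I'll score each track by sum(F − R)/sum(F + R), omitting drift frequencies. I'll start at 0.15 and tighten until almost no ATP-free tracks qualify. Each accepted bead's speed will be the center of a Gaussian fitted to F − R while it spins.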